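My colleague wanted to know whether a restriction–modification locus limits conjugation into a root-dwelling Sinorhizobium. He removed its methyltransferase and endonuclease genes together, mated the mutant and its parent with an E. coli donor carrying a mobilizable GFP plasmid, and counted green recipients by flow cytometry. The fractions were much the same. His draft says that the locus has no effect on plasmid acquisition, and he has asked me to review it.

A transconjugant count reflects all the recipient's barriers together, and removing a methyltransferase can change which barriers are expressed. A previously silent nuclease may begin attacking DNA that carries the donor's methylation. Equal green fractions could therefore conceal one strong barrier replacing another. Nobody knows how common this is, but his design cannot exclude it.

My main request is a recipient with only the endonuclease inactivated. He should divide its transconjugant fraction by the parent's, using plasmid with unprotected sites, and calculate the interval on log fractions from independent matings.

He should also mate all three recipients with matched methylation-proficient and methylation-deficient donors. A preference for unmethylated plasmid that is peculiar to the double deletion would suggest a second barrier. He should then express the methyltransferase alone in that mutant before mating, alongside an empty-vector control. Repression predicts improved acquisition from the methylating donor only.

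If both mutants behave alike across donors, his original comparison was adequate. Until then, the draft should say that net transfer was unchanged and the locus's contribution is undetermined.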